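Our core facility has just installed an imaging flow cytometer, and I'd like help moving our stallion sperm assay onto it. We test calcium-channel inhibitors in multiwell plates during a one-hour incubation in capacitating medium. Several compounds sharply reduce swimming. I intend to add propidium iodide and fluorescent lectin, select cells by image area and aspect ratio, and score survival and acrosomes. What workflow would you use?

Selecting single-cell images from a live-stained well is customary, but it creates the same bias as a scatter gate. Moving sperm bind head to head in your medium, and your shape criteria will reject them. Untreated wells could lose twenty or thirty points of apparent viability and show excess acrosome reaction, while inhibitors that stop movement release live cells and seem beneficial.

The remedy lies in sample preparation. Read each well's motility, then expose a diluted aliquot to fixable dead-cell stain for 30 minutes. Lock that signal in with 2% paraformaldehyde. Only then disperse the cells: wash, allow 10 minutes in 1% Triton X-100, rewash and transfer to Accumax. Label for 10 minutes with FITC-PSA, top up with Accumax, and image. A bright cap now marks an unreacted acrosome.

Treat the first plate as validation, since the recipe was developed for conventional cytometry. In untreated wells, the intact percentage should approach or exceed the motile percentage. Also browse the rejected images to confirm that the clumps have gone.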